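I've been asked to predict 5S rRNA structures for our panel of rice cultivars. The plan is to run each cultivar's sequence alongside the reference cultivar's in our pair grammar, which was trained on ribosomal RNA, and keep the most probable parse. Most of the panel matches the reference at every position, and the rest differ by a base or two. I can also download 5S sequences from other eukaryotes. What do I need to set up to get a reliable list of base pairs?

The partner needs changing before anything else. For most cultivars, pairing with the reference means aligning a sequence to itself. This sort of grammar then draws about a fifth more pairs without getting more right overall. I would recover about as many true pairs as by folding alone, but the correct share of my list would be roughly 10 percentage points lower.

Whether a difference of one or two bases brings the same overcalling is unknown. I have little reason to use those pairings anyway, since partners above 90% identity add little sensitivity at best.

So I'll look well outside rice for 5S homologs at 55–80% identity. That should put both sensitivity and positive predictive value about 20 points above the single-sequence grammar. Wherever I have an accepted structure, I'll score only the rice sequence and report correct pairs over reference pairs separately from correct pairs over predicted pairs.

Each cultivar gets one of those diverged partners. If any is left with nothing but exact matches, I'll fold it alone.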